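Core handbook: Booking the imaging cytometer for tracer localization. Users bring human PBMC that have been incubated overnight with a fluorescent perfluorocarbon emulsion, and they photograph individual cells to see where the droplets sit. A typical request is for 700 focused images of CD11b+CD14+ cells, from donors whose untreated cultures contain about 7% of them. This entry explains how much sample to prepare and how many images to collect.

PBMC labeled this way can show roughly a tenth of the usual monocyte frequency while remaining viable, even when scraped from ultra-low-attachment flasks.

1. Confirm the baseline in an unlabeled culture handled identically, because culture and harvest also affect composition.
2. Allow for only 5–12% of that frequency, and use the bottom of the range. The request above needs 700 / (0.07 × 0.05) = 200,000 live-cell images. An uncorrected 10,000 might include only 35 monocytes.
3. Divide by viability and by the fraction surviving staining and gating, including the focus gate, to find how many cells to stain. Stop on the monocyte count, since donors vary.
4. Compare absolute monocyte yields between cultures, because bright labeling says nothing about missing cells.
5. Stain a cold EDTA rinse of the flask, and add CD64 with HLA-DR. Adherence and CD14 internalization are both possible, though unproven. If cells were left behind, your images may be unrepresentative.
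6. Pilot several donors, because the factor has limited support. Replace 0.05 with a value just under your lowest labeled-to-unlabeled ratio.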